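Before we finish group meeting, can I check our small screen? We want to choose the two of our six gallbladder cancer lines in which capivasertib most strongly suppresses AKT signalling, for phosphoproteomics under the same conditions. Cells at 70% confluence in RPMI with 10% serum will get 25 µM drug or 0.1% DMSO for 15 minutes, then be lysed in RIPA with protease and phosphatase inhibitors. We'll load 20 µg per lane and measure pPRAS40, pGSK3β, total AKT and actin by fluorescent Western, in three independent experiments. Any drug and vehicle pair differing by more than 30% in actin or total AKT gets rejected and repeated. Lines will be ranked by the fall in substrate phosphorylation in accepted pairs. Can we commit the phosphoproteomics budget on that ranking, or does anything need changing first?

The dose is the first concern, because 25 µM is well above the concentrations usually needed for capivasertib to inhibit AKT in cells and may affect related kinases. That would undermine a ranking of drug potency, and it limits attributing every later phosphosite change to AKT. However, the aim is to find the largest suppression under the very conditions the phosphoproteomics will use. If several lines tie at nearly complete suppression, any of them serves that aim.

Fifteen minutes could seem short, but the drug acts directly on the kinase, and phosphates on PRAS40 and GSK3β typically turn over within minutes. Capivasertib also tends to raise phosphorylation of AKT itself, which would confuse a pAKT readout, but measuring substrates avoids that. Other kinases can sustain GSK3β phosphorylation in serum, although pPRAS40 provides a second, more AKT-selective measure.

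The rejection rule would bias the ranking if the drug changed total AKT or actin, since the strongest responders might then be discarded. Substantial changes in these long-lived proteins are unlikely in 15 minutes, as is appreciable cell loss, so the rule should mainly catch loading and transfer faults. The same timing makes loss of PRAS40 or GSK3β protein an unlikely explanation for a weaker phosphorylation signal, so additional total protein blots would add little.

Differences in starting signal between lines are handled by comparing each with its own vehicle control. Fluorescent detection suits that proportional measurement, and three independent experiments should distinguish large, reproducible falls from blot noise, even if close neighbours swap places.

The design can be trusted with good confidence for this selection. Run it unchanged and commit the phosphoproteomics budget to the two highest-ranked lines.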